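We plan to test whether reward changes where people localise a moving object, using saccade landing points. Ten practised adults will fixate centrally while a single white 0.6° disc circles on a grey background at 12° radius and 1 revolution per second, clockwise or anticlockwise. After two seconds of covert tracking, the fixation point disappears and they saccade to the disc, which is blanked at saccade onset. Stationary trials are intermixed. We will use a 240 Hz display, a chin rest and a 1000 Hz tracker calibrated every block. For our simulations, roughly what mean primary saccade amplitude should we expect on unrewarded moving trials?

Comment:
Our natural starting figure is about 11°, since saccades to a stationary target at 12° usually fall short by five to ten percent, and interceptive saccades compensate well for moderate straight motion. But this disc travels at 75° per second and turns through 36° every tenth of a second, so we should check whether that figure carries over.

Extrapolation along the tangent would push landings outward, to about 14° for a 100 ms prediction. That seems unlikely to dominate after two full revolutions at constant eccentricity, and failing to predict would mostly produce an angular lag. The equipment shouldn't shift amplitude much either. The disc steps only 0.3° per frame, and blanking it at saccade onset comes too late to alter the primary movement. Blanking does remove the visual error that would normally correct a persistent bias, so practice may not rescue accuracy.

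The harder issue is how the motor command forms. During 200 ms of preparation, the disc sweeps through 72° of its orbit, leaving a trail of activity across the collicular map. Vectors pooled along a straight path still point to that path, whereas vectors pooled around an arc point inside it. Averaging over 200 ms shortens the vector by about six percent, and over 300 ms by fourteen percent. With ordinary undershoot, that gives roughly 9.5° to 10°. Moreover, the disc crosses each movement field only briefly, so no population gets the sustained drive that a stationary target supplies during the delay. A weaker, more dispersed burst could end the saccade earlier still. The intermixed stationary trials would stay accurate and give no warning of this.

We should therefore simulate a mean of about 9°, a gain near 0.75, with 8° to 10.5° as the plausible range. We can be fairly sure of extra undershoot on moving trials, though much less sure of its size, because the contribution from weakened drive is a judgement.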